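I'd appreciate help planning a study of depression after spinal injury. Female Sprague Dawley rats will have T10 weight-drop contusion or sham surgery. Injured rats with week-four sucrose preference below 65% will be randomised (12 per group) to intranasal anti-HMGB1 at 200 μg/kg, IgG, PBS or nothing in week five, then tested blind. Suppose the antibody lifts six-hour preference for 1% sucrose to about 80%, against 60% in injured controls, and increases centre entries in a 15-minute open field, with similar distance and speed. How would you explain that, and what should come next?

Your two readouts fit a plausible mechanism. HMGB1 released after injury signals through TLR4 and RAGE and can sustain inflammation in brain regions governing reward and anxiety. Neutralising it could improve both behaviours without repairing the cord.

Selecting rats below 65% invites regression towards the mean, but you randomise after selection, so that should affect every injured group alike. With controls remaining at 60%, it cannot reasonably explain a 20-point gap. Better mobility could also increase centre entries or access to bottles, but an improvement that large should show in distance or speed, and preference is a ratio that depends little on movement.

Pain relief is a more credible contributor. T10 contusion commonly causes neuropathic pain, HMGB1 promotes it, and intranasal delivery does not confine antibody to the brain. Less pain could improve both measures without changing distance travelled. That would alter your explanation of the benefit, although the behavioural improvement would still be real.

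I would read the result as anti-HMGB1 reducing anhedonia-like and anxiety-like behaviour in these selected female rats, with the IgG and PBS groups arguing against nonspecific antibody or dosing effects. Reduced HMGB1-driven neuroinflammation is the likeliest explanation, though behaviour alone cannot locate it. Next, I would measure antibody distribution, extracellular or translocated HMGB1, microglial activation and cytokines in prefrontal cortex, hippocampus and spinal cord, using the shams as your reference. Add at-level and hindpaw sensory testing, plus a measure of ongoing pain, to see whether the benefit tracks analgesia. Check total fluid intake from your bottle records, and follow some rats after dosing ends with a second reward measure to see whether the improvement lasts and generalises.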